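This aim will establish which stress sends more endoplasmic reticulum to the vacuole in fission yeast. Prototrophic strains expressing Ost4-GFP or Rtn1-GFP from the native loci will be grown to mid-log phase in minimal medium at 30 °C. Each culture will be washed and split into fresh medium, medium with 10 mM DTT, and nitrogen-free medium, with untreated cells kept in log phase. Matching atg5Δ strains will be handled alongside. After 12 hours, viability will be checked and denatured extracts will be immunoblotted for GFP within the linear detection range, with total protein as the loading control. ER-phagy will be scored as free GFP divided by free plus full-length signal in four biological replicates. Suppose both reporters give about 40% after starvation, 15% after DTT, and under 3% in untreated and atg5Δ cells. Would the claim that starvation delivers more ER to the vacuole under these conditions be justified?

A gap between 40% and 15%, if consistent across four replicates, is unlikely to come from blotting error. Detection is linear, the ratio is taken within each lane, and denaturing extraction limits cleavage after lysis. The low atg5Δ values argue strongly against nonspecific breakdown in stressed cells, and agreement between two different ER proteins makes a peculiarity of either unlikely. Both stresses would clearly have induced autophagy of the ER.

Continued reporter synthesis in DTT could lower the ratio by adding full-length protein. To explain the whole gap, however, those cultures would need to accumulate about 2.7 times as much total reporter as the starved ones. That is improbable at a dose that inhibits growth, although a smaller contribution is possible.

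Ranking the stresses is harder because free GFP appears only after both delivery and digestion. Does a vacuole digest its cargo equally well in the two media? Nitrogen starvation increases vacuolar proteolytic capacity. DTT disrupts disulfide formation in the ER, through which new vacuolar proteases must pass, and over 12 hours it could reduce their supply. The 15% shows that some activity remains, but not that digestion keeps pace with arrival. Both reporters rely on the same proteases, atg5Δ blocks the pathway before this step, and viable cells can have sluggish vacuoles, so none of the controls addresses it.

Any reporter sitting intact inside a vacuole is scored as though it had never left the ER. If both stresses delivered 40%, but DTT-treated cells cleaved only three eighths of what arrived, the blots would give exactly the proposed result. An impairment that large is uncertain, but it would act in the direction of the claimed difference.

Starvation may well deliver more, but these data would justify only the claim that it produces more autophagy-dependent reporter processing. Before ranking delivery, the aim should add one comparison, imaging the fraction of reporter inside vacuoles under both stresses in a strain lacking the major vacuolar proteases, where cargo accumulates regardless of how quickly it would have been digested.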